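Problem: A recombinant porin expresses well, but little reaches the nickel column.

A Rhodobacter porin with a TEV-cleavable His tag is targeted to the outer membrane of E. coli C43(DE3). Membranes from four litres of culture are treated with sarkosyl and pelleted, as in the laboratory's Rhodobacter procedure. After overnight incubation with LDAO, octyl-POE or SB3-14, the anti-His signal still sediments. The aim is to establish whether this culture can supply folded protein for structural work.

Possible cause: Sarkosyl can make a porin expressed in E. coli unextractable by a detergent that works on untreated membranes. Success in Rhodobacter does not exclude this. The insolubility is no proof of misfolding, and a wider screen on the same pellet may fail too.

Action: Go back to total membranes.

1. Prepare matched aliquots with and without sarkosyl treatment.
2. Homogenise them in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and EDTA-free protease inhibitors, with either 5% Elugent or 1% SB3-14.
3. Mix overnight at 4 °C, then centrifuge for an hour at 100,000 × g.
4. Blot equal proportions of each extract, pellet and sarkosyl wash.
5. Confirm tag removal in any successful detergent. SB3-14 can stop TEV working, so Elugent is the safer starting choice.

If omitting sarkosyl improves recovery, scale up that way and remove inner membrane contaminants by nickel chromatography and gel filtration. Assess folding afterwards by oligomeric state and by comparing boiled and unheated samples on a gel.

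Limits: How often this happens is unknown. Many porins tolerate sarkosyl, so retain it wherever recovery is good.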